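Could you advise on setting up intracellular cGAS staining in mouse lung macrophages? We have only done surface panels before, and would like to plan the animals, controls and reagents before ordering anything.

I would start with a small wild-type versus cGAS knockout pilot, because antibody specificity is the main risk and lung macrophages are very autofluorescent.

1. Plan three mice per genotype, matched for age and sex, then size the study from the pilot. If knockouts are unavailable, use a knockout macrophage line to validate the antibody.
2. Choose a mouse-reactive antibody with knockout validation, preferably by flow. Many are validated only for western blotting, so ask for trial sizes. Use Alexa Fluor 647 and avoid FITC.
3. Digest lungs in 1 mg/mL collagenase D with 0.1 mg/mL DNase I for 30 to 45 minutes at 37°C.
4. Apply fixable viability dye and Fc block, then stain CD45, Ly6G, CD64, MerTK, Siglec-F, CD11c and CD11b. Among CD64/MerTK double positives, alveolar macrophages are Siglec-F and CD11c high, while interstitial macrophages are Siglec-F negative and CD11b high.
5. Fix with a Foxp3-type kit, since much cGAS is nuclear. Titrate on one to two million cells per tube, staining for 45 to 60 minutes in permeabilisation buffer.
6. Include unstained, single-stained and fluorescence-minus-one controls, plus secondary-only if applicable. Interferon-beta-treated bone marrow macrophages make a useful positive control.

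Expect a modest shift, and compare median fluorescence with the knockout within each subset. If separation is poor, blot sorted cells. For pathway activation, measure cGAMP or phospho-STING instead.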